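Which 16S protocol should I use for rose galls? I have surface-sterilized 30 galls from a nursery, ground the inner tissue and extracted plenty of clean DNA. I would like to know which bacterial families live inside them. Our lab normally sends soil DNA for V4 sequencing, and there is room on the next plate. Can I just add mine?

Your extracts are mostly rose DNA, so ordinary primers may return mainly organelle reads. Sequence a pilot with the chloroplast-discriminating V5–V7 primers 799F/1193R, excising the bacterial band to exclude the longer mitochondrial product. Labs get mixed results, from almost no host reads to over 90%, so classify your own.

If host reads stay high, add blocking oligos with 3′ C3 spacers to the first PCR, matched to the rRNA genes of whichever rose organelles appear. Blocking both can raise the bacterial share roughly twentyfold in galls. Confirm your gain by sequencing with and without them.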